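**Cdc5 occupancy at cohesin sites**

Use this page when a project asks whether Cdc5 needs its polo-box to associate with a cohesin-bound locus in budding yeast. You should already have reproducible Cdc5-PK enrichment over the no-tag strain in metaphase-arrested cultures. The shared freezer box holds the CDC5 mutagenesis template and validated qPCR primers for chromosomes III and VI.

1. **Build W517F/V518A/L530A, or alternatively W517F/H641A/K643M.** Both alter the peptide-binding cleft and nearly abolish recruitment. Do not rely on the phosphate-pincer allele H641A/K643M. It keeps roughly 50–70% of the signal, so a docking-dependent locus looks partly independent.

2. **Retain repressible wild-type CDC5.** The triple cleft allele cannot support growth. Use the native promoter for the tagged mutant to keep expression normal.

3. **Repress for about 30 minutes in G1, then release into G2/M arrest, still repressing.** This limits wild-type protein at harvest.

4. **Assay several arm sites.** Centromeres have little Cdc5 for their cohesin content. Correct ChIP/input for background by reporting (mutant − untagged)/(wild type − untagged).

5. **Compare protein levels.** An unstable mutant would also lose signal.

6. **Change Scc1 serines 183, 194, 195, 219 and 220 to alanine together.** This tests docking without risking Cdc5 misfolding. Verify that Scc1 still binds chromosomes.

The percentages are approximate and apply to Cdc5 with cohesin. For another partner, compare pincer and cleft alleles in cells.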